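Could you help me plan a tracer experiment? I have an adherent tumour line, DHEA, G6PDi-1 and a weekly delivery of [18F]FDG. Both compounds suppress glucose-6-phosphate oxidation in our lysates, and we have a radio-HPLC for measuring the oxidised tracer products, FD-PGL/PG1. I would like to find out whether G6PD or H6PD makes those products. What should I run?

Most people would add a G6PD inhibitor and credit H6PD with whatever product remained. However, both your drugs can increase FD-PGL/PG1 and uptake in cells where removing G6PD lowers the product. Substrate-dependent drug action, greater supply or slower product removal might be responsible. Build your answer around knockdowns.

1. Set up separate lysate reactions with 30 mM glucose-6-phosphate or FDG-6-phosphate, plus 0.6 mM NADP+. Follow absorbance at 340 nm with and without each drug. A flat baseline with FDG-6-phosphate does not exclude G6PD activity towards it inside cells.
2. Give cultures vehicle, 100 µM DHEA or G6PDi-1, either an hour before the tracer or alongside it. Label for one hour in 1 g/L glucose, and measure uptake per cell.
3. Knock down each enzyme separately, including a non-targeting control. Immunoblot both proteins to choose the labelling time, usually near 72 hours. This step matters most, since two drugs can agree with each other and still contradict the knockdown.
4. Extract washed cells in cold 3:1 methanol and buffered saline. Run strong anion-exchange radio-HPLC with a phosphate gradient against enzymatically prepared standards. Combine lactone and acid, because the lactone hydrolyses spontaneously.
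5. Keep peaks at least five times background. Divide each area by their sum, then multiply by uptake per cell to estimate amounts.
6. Credit an enzyme only if its knockdown lowers FD-PGL/PG1. Provisionally expect to lose about two thirds with G6PD knockdown and little with H6PD knockdown. Look at FDG-1-phosphate too, as an accompanying rise suggests wider metabolic changes.

If the drugs enlarge the peak, do not conclude that they failed or that native glucose flux increased. These expectations rest on few replicates, lack animal confirmation and are not shared by every laboratory, so let your own controls settle the direction.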